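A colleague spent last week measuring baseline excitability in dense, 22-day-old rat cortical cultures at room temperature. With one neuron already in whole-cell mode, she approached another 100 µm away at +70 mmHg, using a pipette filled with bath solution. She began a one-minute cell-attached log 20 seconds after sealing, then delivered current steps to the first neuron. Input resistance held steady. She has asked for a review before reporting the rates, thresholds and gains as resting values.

Her measurements all began within about two minutes of a seal. Approach and contact mechanically evoke a calcium plateau that lasts around 40 seconds and spreads to some neighbors. Her log probably overlapped it, and her steps came when responders have a slightly lower threshold and roughly a quarter more evoked firing. Bath solution offers no protection, and steady input resistance is expected even in affected cells.

She should repeat the recordings with a 10-minute pause after the final seal, treating 5 minutes as the minimum and retiming from any new attempt. She should use the lowest workable pressure, exclude the pause from her baseline, and then log spikes before injecting current.

If she saved voltage during the approaches, a prolonged depolarization beginning about 2 seconds after contact would identify likely responders. A lack of spikes would not clear a cell.

The recovery time is approximate, and the pause is precautionary for the sealed neuron itself. She can verify both by plotting its rate each minute and comparing responders' steps at 2, 5 and 10 minutes with their pre-approach values.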